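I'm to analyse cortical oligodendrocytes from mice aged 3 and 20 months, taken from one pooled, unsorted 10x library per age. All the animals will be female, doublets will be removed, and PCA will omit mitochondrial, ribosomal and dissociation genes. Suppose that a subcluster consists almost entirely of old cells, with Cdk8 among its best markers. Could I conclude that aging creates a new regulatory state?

Each age gets measured in just one batch. Anything a batch adds is common to its members, so they can group together without sharing any biology. My "old" cluster might thus be a library cluster, and I'd be overstating the effect of age.

Cdk8 invites a story about transcription, but it and Cmss1 can run high across cell types in an individual mouse library, possibly through misassigned ribosomal RNA reads. Both belong on my exclusion list with Gm42418 and Malat1.

I'd first compare libraries within each major lineage, looking for unrelated genes that shift over twofold in the same direction everywhere. I'd remove those and the four named genes from the variable features, keep their counts, and recluster. A real state should survive with coherent markers. Since aging can also change many lineages at once, I'd request replicate libraries before attributing either the cluster or the Cdk8 rise to age.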